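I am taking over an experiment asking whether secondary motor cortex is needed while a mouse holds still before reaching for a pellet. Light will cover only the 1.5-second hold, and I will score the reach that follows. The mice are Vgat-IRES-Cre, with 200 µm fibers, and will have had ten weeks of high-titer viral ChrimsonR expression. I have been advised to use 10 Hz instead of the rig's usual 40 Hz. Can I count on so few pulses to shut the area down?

Yes, for neurons near the fiber I can. In awake mice of this line, with this kind of virus and fiber, 2 ms pulses at 10 Hz and 2 mW suppress neighboring cells in secondary motor cortex completely. Ten weeks also clears the two months needed for expression.

What would I get by staying at 40 Hz? I would get inhibition that carries on after the light is off. The reach begins right then, so a clumsy reach might reflect cortex that was still suppressed during the movement, and I would wrongly credit the hold. The setting that feels safer is the one that muddies my question.

My yes doesn't stretch to cells far from the fiber, or to other regions. The lateral superior colliculus, for instance, takes 20 Hz to silence fully. With weaker expression, I would make awake optrode recordings to find the lowest adequate rate.

My mice match the established conditions, though. I will measure 2 mW of 635 nm light at the patch cable tip and deliver 2 ms pulses at 10 Hz throughout the hold.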